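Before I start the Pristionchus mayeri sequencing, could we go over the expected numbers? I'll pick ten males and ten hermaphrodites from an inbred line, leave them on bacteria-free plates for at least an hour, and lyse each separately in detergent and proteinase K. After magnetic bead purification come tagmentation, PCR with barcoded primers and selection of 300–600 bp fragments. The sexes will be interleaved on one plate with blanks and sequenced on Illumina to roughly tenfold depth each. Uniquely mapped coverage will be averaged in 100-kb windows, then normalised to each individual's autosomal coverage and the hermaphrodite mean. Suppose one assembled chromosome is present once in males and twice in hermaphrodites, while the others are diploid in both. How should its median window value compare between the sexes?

The detail that catches my eye is that each library comes from one worm, so you are amplifying very little DNA. Could that make coverage so uneven that a twofold difference disappears?

An adult has roughly a thousand somatic nuclei plus its germ line, so each locus starts with something like a few thousand copies. Even after substantial losses on the beads, that is far from the single-cell situation, where losing one template removes an allele. Tagmentation also fragments the DNA before PCR, so each window is represented by many independently amplified molecules.

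At tenfold depth, a 100-kb window receives about a million sequenced bases, or roughly 3,000 read pairs if you use paired 150-base reads. A single-copy window gets about half that. Counting noise is then around 2–3%, and even if only a quarter of those pairs were independent and uniquely mapped, it would be about 4–5%. That is small beside a 50% drop.

Tagmentation and PCR do favour some sequences, but those preferences are shared by both sexes of an inbred line and largely divide out against the hermaphrodite mean. Interleaving keeps plate position from tracking sex. To hide the difference, a bias would have to double coverage along an entire chromosome in males alone, and nothing here would do that. Taking the median over many windows, with ten animals per sex, reduces the remaining scatter further.

So expect that chromosome's median window value to be about 0.5 in males and 1.0 in hermaphrodites, a male-to-hermaphrodite log2 ratio of about −1. The other chromosomes should sit near 1.0 in both sexes. Individual animals should fall into two clearly separated groups, with the half-coverage chromosome identifiable as the X.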